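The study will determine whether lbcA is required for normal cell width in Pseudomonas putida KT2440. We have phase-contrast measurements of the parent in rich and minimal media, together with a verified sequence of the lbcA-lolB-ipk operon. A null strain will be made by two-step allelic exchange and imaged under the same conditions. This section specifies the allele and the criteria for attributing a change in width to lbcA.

Essential lolB and ipk lie directly downstream, and in-frame deletion at this locus has failed in P. aeruginosa, where a co-oriented cassette is tolerated. We will therefore replace lbcA with aacC1 in the operon's direction, with its own promoter and no terminator, preserving lolB's translation signals. We will counterselect on gentamicin and retain the cassette. An unmarked deletion could lower downstream expression and yield only wild type. Because promoter rescue and transfer between species are inferences, we will measure both downstream transcripts. A width change will count only if lbcA alone reverses it in trans.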